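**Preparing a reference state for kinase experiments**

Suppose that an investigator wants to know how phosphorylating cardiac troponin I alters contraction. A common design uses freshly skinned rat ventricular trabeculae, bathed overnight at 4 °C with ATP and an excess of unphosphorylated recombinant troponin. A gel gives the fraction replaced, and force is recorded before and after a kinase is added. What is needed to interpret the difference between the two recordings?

The first recording must come from a known phosphorylation state, and the fraction replaced does not supply it. Replacing 70% of troponin that carries 1.8 mol Pi/mol should leave about 0.5 by dilution. In practice, troponin I holds about 0.9 after exchange and handling, whether the added complex is rat or human.

The state is read from a Phos-tag Western blot of the added protein and of muscle sampled before exchange, after exchange and after a simulated experiment. Phosphate per molecule is the singly phosphorylated signal plus twice the doubly phosphorylated signal, divided by total troponin I signal. Mixed human and rat samples yield only an estimate, as their bands overlap.

When phosphate persists, or no blot is possible, lambda phosphatase is applied just before recording, unless the experiment requires other proteins to keep their phosphate. Wash the mounted muscle three times in rigor buffer and three times with 1 mM MnCl₂ substituted for EGTA. Incubate there with 3,000 units/mL enzyme for one hour at room temperature. After three ten-minute washes in relaxing solution, record force and use it as that muscle's reference for the kinase effect.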